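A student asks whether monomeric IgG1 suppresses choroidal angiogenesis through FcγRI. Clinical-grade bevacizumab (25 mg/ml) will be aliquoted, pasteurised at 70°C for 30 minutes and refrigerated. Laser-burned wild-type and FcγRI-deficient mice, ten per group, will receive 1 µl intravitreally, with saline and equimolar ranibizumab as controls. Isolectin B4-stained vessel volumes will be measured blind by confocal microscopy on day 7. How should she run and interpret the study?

The step to examine is the heating. Bevacizumab's Fab and CH2 domains unfold at roughly 70 to 75°C, so 70°C is at the edge of melting, well above conventional protein pasteurisation at 60°C. At 25 mg/ml, unfolded molecules meet rapidly, and 30 minutes is ample for irreversible aggregation. Refrigeration will not reverse it. The clinical stock should contain only a few percent aggregate at most, but after heating I would expect a substantial fraction, possibly with visible precipitate.

Even a small fraction would matter. One microlitre delivers 25 µg, about 170 pmol, into roughly 5 µl of vitreous, giving around 30 µM. FcγRI binds monomer with a dissociation constant of roughly tens of nanomolar. If only 10% aggregated, that would supply about 3 µM of IgG in multivalent form, which can compete with monomer through avidity, crosslink FcγRI and engage the low-affinity Fcγ receptors too. Heating IgG is, in fact, a standard way to mimic immune complexes. Heavy precipitation could instead remove much of the active dose.

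Her controls cannot resolve this. Ranibizumab has no Fc, and the knockout would lose an FcγRI-dependent response to either monomer or aggregate. VEGF neutralisation is a much smaller concern, since bevacizumab binds mouse VEGF-A poorly and ranibizumab helps check for it.

As planned, she would be testing a heat-damaged mixture, and neither a positive nor a negative result would answer her question. She should omit pasteurisation, aliquot the already sterile drug aseptically and keep it at 2 to 8°C. She should confirm monomer content by size-exclusion chromatography and light scattering, purifying it if necessary, and add a formulation-buffer control. Equimolar ranibizumab is about 8 µg. If verified monomer reduces lesion volume in wild-type mice but not knockouts, with a genotype-by-treatment interaction and no ranibizumab effect, she can conclude that suppression requires FcγRI.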